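A pass-or-fail rule modelled on textbook positives throws away the genuine cases that look different.

Malaria researchers seeking the protein that sticks infected red cells to uninfected ones may insist that its transcript be absent from non-sticking parasites. The true adhesin can be weakly transcribed there too, and so is dropped before any binding test.

HIV researchers often count a strain as sensitive only if an antibody inhibits it by half. An antibody that levels off at a third is then recorded as inactive, although its effect is real. Each rule demands something that a true positive need not have.

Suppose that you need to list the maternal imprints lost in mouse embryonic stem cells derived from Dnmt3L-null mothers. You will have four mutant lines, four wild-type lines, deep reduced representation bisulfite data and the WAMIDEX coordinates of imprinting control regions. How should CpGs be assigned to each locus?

Assignment by coordinates alone would be another such demand, since a CpG can carry an imprint without lying inside an annotation. Like the adhesin or the partly inhibited strain, it would be dismissed, leaving your list too short. Most intervals serve well, but some divide or truncate the real region, hiding nearly all of a well-covered locus's signal.

1. Test genome-wide, requiring 20 reads in every sample, a difference of at least 25 percentage points and q ≤ 0.01.
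2. Plot all covered CpGs at each locus, including gaps and 1–2 kb flanks.
3. Merge or extend where roughly 50% wild-type methylation and severe mutant loss continue across replicates.
4. Fix the boundaries, average all adequately covered CpGs, and report original and revised scores.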